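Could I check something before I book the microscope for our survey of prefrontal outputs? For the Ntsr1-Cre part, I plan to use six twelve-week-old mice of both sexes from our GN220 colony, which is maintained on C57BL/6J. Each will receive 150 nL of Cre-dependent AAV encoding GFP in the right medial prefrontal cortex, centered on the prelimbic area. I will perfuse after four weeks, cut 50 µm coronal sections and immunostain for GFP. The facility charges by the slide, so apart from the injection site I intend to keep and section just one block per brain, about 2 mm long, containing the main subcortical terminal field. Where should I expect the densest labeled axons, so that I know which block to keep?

Our natural starting point is the thalamus. In sensory cortex, GN220 labels layer 6 corticothalamic neurons very selectively. If it does so in prelimbic cortex, we should find the densest axons in the right mediodorsal nucleus, with others in the ventromedial, midline and anterior reticular nuclei.

What could send us to the wrong block? Four weeks with immunostaining should reveal long axons, and neither sex nor the C57BL/6J background gives us reason to expect a different target. Modest spread into cingulate or infralimbic cortex would mainly shift corticothalamic labeling within the same block.

The less secure step is carrying the line's identity from sensory to prefrontal cortex. GN220 is a BAC transgenic, and its expression need not mark the same cells in every area. Nothing we have here establishes which prelimbic neurons express Cre at twelve weeks. Labeling could be sparse, or could include neurons whose main subcortical field is the medial striatum. We might then see some thalamic axons, feel reassured, and have discarded the denser projection. Six mice from one colony would all share that problem.

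Could one block cover both possibilities? The mediodorsal nucleus lies roughly 0.8 to 2.1 mm behind bregma, whereas much of the relevant striatum lies about 0.5 to 1.7 mm in front, so it cannot. But we pay for slides, and storing tissue costs almost nothing. We are also cutting the injection site already, which will show us the labeled layers.

My best prediction is the ipsilateral mediodorsal thalamus, in a block from about 0.4 to 2.4 mm behind bregma. We can be confident of that for prelimbic corticothalamic cells, but considerably less sure that this line will predominantly label them.

Let's provisionally choose that block and keep the rest of every brain in cryoprotectant. Before cutting the other five, we should mount a widely spaced series from the first brain, from injection site through midbrain, on one or two slides. If deep layer 6 cells and thalamic terminals dominate, we go ahead, and otherwise we move the block to where the axons are.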